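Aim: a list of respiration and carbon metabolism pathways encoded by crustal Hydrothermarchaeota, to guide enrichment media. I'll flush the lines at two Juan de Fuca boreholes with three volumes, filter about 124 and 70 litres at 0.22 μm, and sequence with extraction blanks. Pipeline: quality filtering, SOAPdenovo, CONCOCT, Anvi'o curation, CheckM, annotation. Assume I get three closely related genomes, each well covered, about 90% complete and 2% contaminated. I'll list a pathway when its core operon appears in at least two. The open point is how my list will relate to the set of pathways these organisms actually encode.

False entries would arise if binning assigned another organism's contigs to these genomes. The 2% contamination estimate is reassuring, although CheckM counts marker genes and can miss a foreign contig that carries none. The stronger protection is the listing rule. A foreign operon would have to match the bin in composition and coverage, survive Anvi'o curation, and do so in two genomes. Related bins can share an error, but good coverage generally gives longer contigs and steadier binning signals, and whole core operons are much stronger evidence than stray genes. Misbinning is therefore unlikely to change the list.

Omissions should also be few. At 90% completeness, treating gaps as independent, an operon shared by all three organisms has roughly a 97% chance of being recovered in at least two. Operons split across contigs will lower that somewhat. One carried by only two organisms has roughly an 80% chance, and one unique to a single strain is excluded by design. Annotation will capture only pathways with recognisable genes.

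The list should be a reliable, slightly conservative account of the known respiration and carbon metabolism pathways shared by these crustal Hydrothermarchaeota. Listed pathways can be treated as encoded, while unlisted ones are not proven absent. That is a sound basis for choosing electron donors, acceptors and carbon sources for the enrichment media.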